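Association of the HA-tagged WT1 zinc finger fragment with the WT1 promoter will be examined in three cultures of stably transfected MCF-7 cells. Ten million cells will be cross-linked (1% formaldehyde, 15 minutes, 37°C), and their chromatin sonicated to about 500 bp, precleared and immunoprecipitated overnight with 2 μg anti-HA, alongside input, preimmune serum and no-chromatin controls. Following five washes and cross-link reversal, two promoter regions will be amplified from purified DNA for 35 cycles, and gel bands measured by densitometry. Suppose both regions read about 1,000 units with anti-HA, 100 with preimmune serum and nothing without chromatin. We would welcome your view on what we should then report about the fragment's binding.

Let's ask what differs between our two precipitations. They share chromatin, fixation, washes and primers, so general stickiness should largely cancel. Indiscriminate carryover would need to be substantially greater with anti-HA to explain 1,000 against 100. The antibody preparations do differ, but after preclearing and five washes, that is less likely than capture of the tagged fragment. The blank no-chromatin control argues against reagent contamination.

One thing does not cancel: only anti-HA recovers fragment cross-linked anywhere in the genome. An abundant zinc finger protein could contact many regions, and both our amplicons come from the same promoter. This limits claims of selectivity, although promoter association would still be real.

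Nor does amplification bias necessarily cancel. At 35 cycles, the stronger reaction may be plateauing while the weaker still grows, so band ratios aren't template ratios. That is unlikely to reverse the direction.

We should report that the fragment associates with the WT1 promoter in these cells, with both regions clearly above the preimmune control. We shouldn't claim tenfold occupancy, sequence specificity or two separate sites, since 500 bp fragments may span neighbouring regions. To claim selective binding, we would add qPCR as percent input, a distant negative locus and anti-HA precipitation from untagged cells.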